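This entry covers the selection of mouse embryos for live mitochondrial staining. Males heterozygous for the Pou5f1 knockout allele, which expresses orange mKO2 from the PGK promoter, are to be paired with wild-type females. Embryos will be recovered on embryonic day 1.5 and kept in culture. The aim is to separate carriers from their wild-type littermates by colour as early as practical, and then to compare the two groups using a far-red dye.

1. **Culture to the compacted morula stage, about day 2.75, before sorting.** In mouse embryos, this paternal reporter is weak until the 8-cell stage, although PGK is called constitutive. Sorting on the day of recovery risks putting carriers among the controls.

2. **Score a pilot batch individually at fixed settings.** Sorting compacted morulae is workable, but the miss rate at that earliest stage has not been established.

3. **Image the same embryos daily through the late blastocyst stage, then genotype each by PCR.** Record every bright or dark call first, so that genotypes cannot influence the scoring.

4. **Adopt the first stage at which colour matches genotype.** Dark embryos are valid controls only once carriers are visible. If you must stain before that stage, genotype each embryo afterwards.

5. **Count both groups in routine sorts.** The expected bright fraction is one half multiplied by the fraction of carriers detected. A consistent shortfall from half suggests missed carriers, so genotype the dark group before comparing the staining.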